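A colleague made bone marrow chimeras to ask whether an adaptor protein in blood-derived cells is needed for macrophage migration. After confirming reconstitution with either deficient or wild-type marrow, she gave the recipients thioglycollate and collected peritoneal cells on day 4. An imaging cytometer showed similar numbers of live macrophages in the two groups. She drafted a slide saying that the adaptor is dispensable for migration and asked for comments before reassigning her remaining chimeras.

Use the remaining chimeras to trigger macrophage exit before drawing that conclusion. On day 4 after thioglycollate, randomize each marrow group to intraperitoneal PBS or lipopolysaccharide (LPS, 1.25 µg in 250 µL), and lavage after four hours. Confirm beforehand that the batch clearly depletes recoverable macrophages in control chimeras.

However accurate the cytometer, it reports the balance of arrivals and losses. Poorly motile cells may be slow in both directions, leaving that balance unchanged. How commonly this happens is unknown, so it needs testing here.

For each marrow type, divide the geometric mean count after LPS by that after PBS. Compare these retention ratios through the marrow-by-treatment interaction on log counts. Greater retention with deficient marrow suggests defective exit.

Regardless of the outcome, run LPS-naive macrophages through transwells with and without MCP-1, comparing each condition separately. This matters because adhesion or death can also remove cells from lavage. The slide can claim normal migration only if both assays' confidence intervals lie inside equivalence margins chosen in advance.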